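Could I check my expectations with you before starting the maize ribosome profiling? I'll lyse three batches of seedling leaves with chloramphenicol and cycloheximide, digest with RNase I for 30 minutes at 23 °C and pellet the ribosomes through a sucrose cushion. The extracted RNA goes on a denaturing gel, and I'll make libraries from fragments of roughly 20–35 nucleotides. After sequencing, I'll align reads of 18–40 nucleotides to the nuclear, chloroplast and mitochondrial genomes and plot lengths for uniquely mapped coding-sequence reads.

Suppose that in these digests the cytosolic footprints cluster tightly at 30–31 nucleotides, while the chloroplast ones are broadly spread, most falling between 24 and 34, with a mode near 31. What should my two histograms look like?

Your histograms count fragments that survive digestion, gel selection and library preparation, so the upper gel cut deserves a look. It could create a false peak if much of the chloroplast population lay above 35 nucleotides. On your supposition, though, most lies at 24–34 and the mode is about four nucleotides inside the boundary. An imprecise cut may thin the 33–35 shoulder, but it removes long fragments without piling them up at 31. Cut carefully against markers, and remember that aligning up to 40 cannot restore excluded material.

Could other RNA supply the same signal? Ribosomal and transfer RNA fragments and those protected by chloroplast RNA-binding proteins will be present, but the cushion and your unique coding-sequence filter should remove most. Without real footprints, you would expect a smear shaped by the gel window, lacking coding-region enrichment and three-nucleotide periodicity.

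You should therefore see essentially what you supposed: a tall, narrow cytosolic peak at 30–31 nucleotides, and a broader chloroplast distribution, mostly at 24–34, peaking near 31 with a longer shoulder towards short lengths. Plot each as a fraction of its own reads, and avoid interpreting the falloff beyond about 35 as biological.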